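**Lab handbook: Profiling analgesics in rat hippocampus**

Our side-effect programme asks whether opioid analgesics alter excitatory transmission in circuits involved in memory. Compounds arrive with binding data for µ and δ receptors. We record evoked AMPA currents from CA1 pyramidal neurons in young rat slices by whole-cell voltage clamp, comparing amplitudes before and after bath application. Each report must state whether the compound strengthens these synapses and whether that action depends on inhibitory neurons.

1. **Put 100 µM spermine in the internal.** Without it, native polyamines wash out and calcium-permeable AMPA receptors pass more current, even at −70 mV. Tianeptine and δ agonists apparently work by relieving polyamine block, so washout can make an active compound look inactive. The recipe, in mM, is 105 Cs-gluconate, 30 CsCl, 10 HEPES, 8 NaCl, 0.2 EGTA, 4 Mg-ATP, 0.3 Na-GTP, 7 disodium phosphocreatine and 0.1 spermine. Adjust to pH 7.4, with osmolarity just under the bath's.

2. **Block GABA-A and NMDA receptors.** Direct enhancement should persist under these conditions. Clamp at −70 mV and evoke roughly 20% of the maximal response every 6–10 seconds.

3. **Start acquiring at break-in.** Waiting lets a washout plateau pass for a healthy baseline. The 10–15 minute mean divided by the first 30-second mean should be close to one.

4. **Dose a pathway that has never undergone LTP.** Earlier potentiation can occlude the effect. Read the response after 10–20 minutes.

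5. **Alternate with spermine-free cells.** The evidence comes largely from juvenile mice, and not all laboratories agree. Establish both washout and spermine dependence in our rats.

6. **Run field recordings with and without GABA-A blockade.** An increase lost under blockade suggests disinhibition. This is essential for µ agonists, whose direct effect is unsettled, since some only disinhibit even in intact cells.

7. **Probe any enhancement.** Reversal by 200 µM NASPM implicates calcium-permeable receptors, and prevention by 0.5 mM pipette GDP-βS implicates postsynaptic G proteins. Spontaneous EPSCs should gain amplitude at an unchanged frequency. These expectations derive from tianeptine, so verify them for each compound.

8. **Identify the receptor with selective antagonists.** Expect only partial loss with either antagonist when both µ and δ receptors contribute.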